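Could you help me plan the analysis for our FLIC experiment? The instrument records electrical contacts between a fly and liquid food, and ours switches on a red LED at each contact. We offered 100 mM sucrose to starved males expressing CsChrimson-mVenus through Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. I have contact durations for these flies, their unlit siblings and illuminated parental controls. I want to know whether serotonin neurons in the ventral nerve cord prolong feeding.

Your recordings can show whether activation prolongs feeding, but they cannot place the effect in the nerve cord. This genotype also labels a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells sit where known sugar-responsive neurons do, so they could influence sucrose feeding on any instrument. That identification rests on position alone.

1. Stain brains and cords of the recorded genotype for mVenus and serotonin. Count SEL and PLP cells in several flies, and assume they are included until you show otherwise.

2. Compare contact durations, and separately the gaps between contacts, with each control. For skewed data, use Cliff's delta on per-fly values: P(test > control) − P(test < control).

3. If contacts lengthen and staining confirms the pattern, write: "Activating Trh/tsh neurons, comprising nerve cord cells and a few SEL and PLP cells, prolonged food contacts in starved males."

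4. To narrow the location, activate SEL cells selectively, or eliminate the brain expression and record again. Credit the cord only if the effect survives with brain labeling verifiably gone.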